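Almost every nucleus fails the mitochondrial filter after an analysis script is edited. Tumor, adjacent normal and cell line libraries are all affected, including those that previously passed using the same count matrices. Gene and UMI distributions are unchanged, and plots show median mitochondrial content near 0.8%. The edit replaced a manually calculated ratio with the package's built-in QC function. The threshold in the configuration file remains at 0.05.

This is almost certainly a units mismatch. The manual ratio was a fraction between 0 and 1, so 0.05 meant 5%. Built-in functions such as Scanpy's calculate_qc_metrics and Seurat's PercentageFeatureSet return a percentage between 0 and 100, so the same threshold now means 0.05%. A median of 0.8% is reasonable for nuclei but is sixteen times that cutoff, which explains why nearly everything fails in every sample type.

1. Change the threshold from 0.05 to 5, which restores the original filter. If other scripts read the same setting and still expect a fraction, leave it at 0.05 and divide the new metric by 100 instead. Do only one of these, or the filter will pass everything.

2. Confirm it on one library that previously passed. Calculate mitochondrial counts divided by total counts from the raw matrix and compare that with the built-in column. The new value should be 100 times the old one for every nucleus, so 0.8 corresponds to 0.008.

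3. Rerun that library and compare the retained barcodes with the earlier output. They should match. If they don't, check that both versions use the same mitochondrial genes, calculate the metric at the same point relative to gene filtering and normalization, and treat values exactly at the cutoff alike.

4. Regenerate anything produced since the edit, starting from the original count matrices, because saved objects may already be missing the rejected nuclei. Check any ribosomal or hemoglobin thresholds too, if those metrics moved to the same function.

A tighter cutoff of 1 to 2% is sometimes used for nuclei, but reproduce the old result first and consider that separately, since it could remove a sizable share of yours.

To prevent a repeat, put the units in the setting's name, such as max_mito_percent, and have the script log how many nuclei each filter removes and stop if any one removes more than half a library.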